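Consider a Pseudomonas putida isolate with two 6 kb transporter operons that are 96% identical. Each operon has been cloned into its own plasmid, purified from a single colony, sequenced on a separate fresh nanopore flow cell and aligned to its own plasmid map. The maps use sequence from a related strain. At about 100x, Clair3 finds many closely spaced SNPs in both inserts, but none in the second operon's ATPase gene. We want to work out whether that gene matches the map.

Begin by establishing which molecules could have contributed reads to the alignment, because that determines what an absent call means.

Take a position where the operon of interest truly differs from its reference. Let n reads come from that operon, and let m come from another copy carrying the reference base at the corresponding position. Ignoring sequencing error, the fraction showing the true variant is

f = n / (n + m).

A haploid caller expects f to be near one at a variant and near zero elsewhere. If m approaches n, f falls towards one half and the caller may report nothing. The depth is n + m, so it can look normal when incoming reads replace others lost to the second copy.

Now ask when m can be large. It can happen in whole-genome data when a long repeat is also dense with variants, so that reads from one copy fit the other copy's reference as well as their own or better. Such a locus needs copy-specific evidence before anyone claims identity.

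Here, each operon was cloned and sequenced separately. The second library contains no first operon to donate reads, and its map contains no first operon to draw reads away. Thus m = 0 and f = 1, apart from ordinary error. The resemblance between the inserts never enters the calculation. Closely spaced SNPs remain, but Clair3 generally copes well with those alone.

The usual procedure therefore applies. First, confirm that Clair3 ran with haploid settings and the appropriate basecaller model. Second, confirm that good coverage extends across the whole ATPase gene. Third, check that the gene contains no indel or filtered call. If those routine checks pass, report that the cloned gene matches the map. A real substitution would have appeared in nearly every read, and there is no reason to add another caller or an assembly.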